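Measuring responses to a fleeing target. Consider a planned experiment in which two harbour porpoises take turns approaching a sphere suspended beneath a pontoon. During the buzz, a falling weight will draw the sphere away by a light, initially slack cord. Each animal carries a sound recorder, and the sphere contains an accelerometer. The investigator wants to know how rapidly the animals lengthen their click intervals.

A latency depends on where the clock starts. Accelerometer onset can precede echo range reversal by about 100 ms, doubling the apparent delay. Undetected tightening and rotation may be responsible, but so may detectable acceleration. Since evidence is scant, check the gap over 10–20 pulls.

Synchronise the instruments, bandpass the audio at 100–250 kHz, and stack click-aligned Hilbert envelopes. Retain V-shaped traces, marking onset, the echo's first departure from trend, and the apex.

Within 500 ms of the apex, score the proportion of positive click-interval changes in 50 ms bins. Estimate chance from 1,000 random trial pairings, transferring one trial's delay between buzz start and apex to the other's buzz. The response is the first bin where over 95% of observed proportions exceed randomised ones. Report its delay from every landmark.

If the lead is large, test slack take-up alone against no pull. Should it attract more responses, remove that cue or report a range. Otherwise, adopt the apex and state the lead, unless the echo departs well beforehand, in which case time from that departure.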